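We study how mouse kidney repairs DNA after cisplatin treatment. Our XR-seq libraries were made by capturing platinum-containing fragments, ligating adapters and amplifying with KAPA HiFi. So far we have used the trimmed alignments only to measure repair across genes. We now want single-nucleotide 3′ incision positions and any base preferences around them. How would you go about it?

First establish whether those alignments end at real cuts. KAPA HiFi can amplify unligated fragments by priming on insert bases that resemble the start of the 3′ adapter. Trimming strips those bases, moving the end toward the adduct and planting a false motif downstream. Alignment quality will not reveal this.

Using mismatch-tolerant alignments across your excision product lengths, retrieve three genomic bases past each 3′ end, respecting strand. At each length, calculate the fraction matching your adapter's first three bases, and divide by the product of their background frequencies.

If matches are enriched, especially among short reads, remove them at all lengths and from your background sites. Otherwise, skip the filter. Expect to sacrifice about 1–2% of true cuts. A length cutoff cannot substitute, because affected and genuine lengths overlap, and extending reads cannot recover their unknown ends. Inspect two-base matches but retain them, treating lingering adapter-like motifs cautiously.

Cytosine deamination cannot locate cisplatin adducts, so your evidence will rest on the flank pattern. Measure its size in each kidney library.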